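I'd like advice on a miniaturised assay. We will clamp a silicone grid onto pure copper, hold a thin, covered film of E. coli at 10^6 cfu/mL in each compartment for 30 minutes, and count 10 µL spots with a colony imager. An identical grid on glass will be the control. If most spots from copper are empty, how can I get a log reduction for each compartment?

Try 2 × 10^8 cfu/mL, since empty spots give only a bound. In conventional wet films on copper coupons, E. coli's 30-minute log reduction is not detectably smaller near 10^9 cfu/mL than near 10^5. Leave growth method and final timing alone, as each changes the kill.

Your format is different, and results also vary by laboratory, so fill neighbouring compartments with both densities from the same cultures. Sample at one time when both remain countable, and compare log10(glass count / copper count). Given agreement within replicate scatter, load the whole grid densely.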